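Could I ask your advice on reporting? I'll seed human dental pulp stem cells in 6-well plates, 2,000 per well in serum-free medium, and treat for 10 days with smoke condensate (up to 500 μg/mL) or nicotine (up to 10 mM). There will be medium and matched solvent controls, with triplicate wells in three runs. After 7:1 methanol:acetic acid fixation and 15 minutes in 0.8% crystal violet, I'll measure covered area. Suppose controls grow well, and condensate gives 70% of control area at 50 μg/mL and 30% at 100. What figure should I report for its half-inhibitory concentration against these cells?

Your readout is the footprint of attached material that takes up crystal violet, so I first considered whether condensate deposits could be counted as cells. Removing the medium, fixing in methanol and acetic acid, and rinsing should clear most tar, and a faint residue looks quite unlike violet colonies. It would have to cover an appreciable fraction of the area of your well-grown controls to move the estimate much. If condensate did nothing, you would see coverage near the solvent control, so deposits cannot explain a fall to 30%.

Area also combines survival, attachment, proliferation and spreading. Shrinkage alone would require each cell to lose about 70% of its footprint, so fewer cells is the likelier explanation after ten days, and a glance down the microscope will distinguish them. Sparse cells without serum may be more sensitive than dense cultures with it, but that defines the conditions of your measurement without invalidating it.

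Your two results bracket 50% symmetrically. Interpolating on log concentration gives the square root of 50 × 100, or 71 μg/mL, while linear interpolation gives 75, so the choice hardly matters.

I would report an IC50 of approximately 70 μg/mL for colony growth, measured as crystal violet-stained area relative to matched solvent controls after ten days in serum-free medium, starting from 2,000 cells per well. Take the final value and its uncertainty from fitting the full concentration series in each of your three runs, which should land close to that figure.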